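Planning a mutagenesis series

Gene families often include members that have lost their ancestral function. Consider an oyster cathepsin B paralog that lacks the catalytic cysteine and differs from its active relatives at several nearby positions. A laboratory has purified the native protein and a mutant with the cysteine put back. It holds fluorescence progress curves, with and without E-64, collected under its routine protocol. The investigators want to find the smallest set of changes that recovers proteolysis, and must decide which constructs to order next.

The order depends on whether the single change already suffices. Routine screening can miss this, because a revived paralog may destroy itself during activation, resist E-64 and escape labeling by DCG-04. Further mutations that merely improve stability or inhibitor binding would then be wrongly scored as necessary for catalysis. Establish the single mutant's status first.

1. Align it with active relatives. Loss of Glu245 can prevent Z-Arg-Arg-AMC cleavage, and occluding loop changes may weaken CA-074 binding.

2. Prepare mutant and parent identically. Include substrate blanks, a pepsin-only mock, unprocessed zymogen and an active relative.

3. Activate with immobilized pepsin at pH 4 and room temperature. Sample densely, since activity may peak within minutes. Stop with 10 µM pepstatin A, spin out the beads and assay immediately.

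4. Begin with about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC and 2 mM DTT in 200 µL of citrate-phosphate buffer. Read for thirty minutes at room temperature and take initial slopes. Vary pH and enzyme concentration.

5. Titrate E-64 and CA-074 from 0.01 to 100 µM, preincubating inhibitor and vehicle samples for fifteen minutes each. Residual activity is the inhibited slope divided by the vehicle slope, both blank-subtracted.

6. Confirm digestion of proteins with pepstatin present, and verify on a gel that the parent was processed and survived.

The decision rests on the parent comparison. If the mutant's activity is reproducible and grows with processing and concentration, while parent and mock stay at background, one change suffices, however weak the inhibition. Similar activity in the parent calls for repurification. Order additional mutants to recover proteolysis only if the promptly assayed mutant stays silent while the active relative works.

These conditions rest on limited evidence, and some restored paralogs may be fully inhibitor-sensitive. Optimize them for each protein and repeat with an independent preparation.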